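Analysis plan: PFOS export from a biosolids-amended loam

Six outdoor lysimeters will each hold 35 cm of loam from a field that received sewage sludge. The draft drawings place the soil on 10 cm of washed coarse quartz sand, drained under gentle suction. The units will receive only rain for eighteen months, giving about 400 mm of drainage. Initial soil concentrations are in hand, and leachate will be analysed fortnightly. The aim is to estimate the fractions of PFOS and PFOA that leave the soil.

The base will be sized before materials are ordered. Drained sand retains PFOS at air-water interfaces, so a clean bed stores what the soil releases and leachate alone understates export.

1. We will estimate the bed's operating water content θ from its retention curve, the flow rate and the outlet suction.

2. We will calculate interfacial area per volume as A = (ρg/γ)∫h dθ, integrating suction head h from θ to saturation. Here ρ is water density, g is gravity and γ is surface tension. Our provisional values are θ = 0.07 and A = 43 cm⁻¹.

3. We will calculate the drainage needed for breakthrough as D = L(θ + KA), where L is bed thickness and K is the interfacial partition coefficient. Below about 1 mg/L, starting values are 0.15 cm for PFOS and 0.007 cm for PFOA. The drafted bed needs about 650 mm for PFOS, more than the entire study supplies, but only about 40 mm for PFOA. These inputs rest on thin evidence, so we will also try PFOS coefficients from 0.03 to 0.6 cm.

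4. We will aim for D below 40 mm, a tenth of expected drainage. That permits only about 6 mm of sand, so the soil will instead rest on fine stainless mesh over a perforated plate. If a bed proves essential, we will use minimal coarse gravel.

5. Because the mesh design is unproven, we will compare PFOS and bromide breakthrough through a spare base under realistic unsaturated flow. A saturated flush could pass misleadingly.

6. We will pack the soil without saturating it, and will not treat a brief early peak as the main breakthrough.

7. At dismantling, we will extract the soil, the mesh and any underlayer with its pore water for the mass balance. The exported fraction will be the mass in leachate plus the mass in the base, divided by the initial soil inventory.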